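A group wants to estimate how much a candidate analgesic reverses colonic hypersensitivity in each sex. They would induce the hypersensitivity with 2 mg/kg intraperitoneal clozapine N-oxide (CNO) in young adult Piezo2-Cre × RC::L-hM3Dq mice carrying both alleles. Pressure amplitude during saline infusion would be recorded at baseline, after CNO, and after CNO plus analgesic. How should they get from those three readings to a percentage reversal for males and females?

Every reading after CNO reflects activation of the hM3Dq receptor wherever it is expressed, including outside the colon.

1. Call the three amplitudes B, C and A, respectively. Induced sensitization is C − B, so percentage reversal is 100 × (C − A)/(C − B).
2. This requires a healthy animal at C. In this cross, 1–3 mg/kg kills females but not males, and females breathe laboriously above about 0.01 mg/kg. The planned design cannot supply a valid female C.
3. Expression must therefore be narrowed. Inject retrograde AAV-hSyn-DIO-hM3Dq-mCherry into the colonic wall of mice carrying only Piezo2-Cre, wait two months, and give 2 mg/kg CNO while monitoring breathing. Females then avoid respiratory distress.
4. The formula also requires C − B to be clearly positive. The viral preparation achieves that in males. In females, any increase is too small to have been detected, and dividing by nearly zero gives meaningless percentages.

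Thus, verify mCherry in the sensory ganglia and test the sex-by-treatment interaction for CNO first. Calculate reversal in males, and report it as not estimable in females unless they show clear sensitization.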